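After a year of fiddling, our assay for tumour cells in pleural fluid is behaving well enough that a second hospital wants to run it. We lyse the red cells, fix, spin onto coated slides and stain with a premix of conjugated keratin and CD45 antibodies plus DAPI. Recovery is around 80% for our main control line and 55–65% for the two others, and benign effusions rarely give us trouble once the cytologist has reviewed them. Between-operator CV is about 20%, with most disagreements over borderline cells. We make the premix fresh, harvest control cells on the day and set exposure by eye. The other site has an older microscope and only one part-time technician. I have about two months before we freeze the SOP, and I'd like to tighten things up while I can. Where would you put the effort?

Your assay sounds ready to transfer, so I'd spend the time removing judgement calls and daily preparation. Recovery differences between lines are normal, and I wouldn't chase them.

1. Standardise imaging first, since exposure by eye probably feeds the borderline disagreements. Set fixed exposures for each microscope using shared reference slides, and check for drift with fluorescent beads. Confirm now that their filters and lamp can show your dimmest line. If it stays too faint, try unlabelled keratin primaries and a bright, subclass-specific secondary on matched slides, since direct conjugates can miss cells with little keratin. That adds an incubation and needs a CD45 antibody of another subclass, so switch only if it clearly helps.
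2. Write scoring rules with a gallery of about 50 images, mostly borderline, and allow an equivocal category. Include reactive mesothelial cells, which are also keratin-positive and CD45-negative, and keep cytologist review mandatory at both sites.
3. Replace daily harvesting with one large batch of fixed control cells or slides, including a lower-recovery line. Compare stored with fresh at two, four and six weeks.
4. Test whether the premix lasts at 4°C in the dark over the same period, and share antibody lots. This matters for a part-time technician, as does a validated pause after fixation, so test holds of 24 and 72 hours.

Start the stability tests this week. Around week five, have their technician run 10 to 20 split samples from the draft SOP unaided, with acceptance limits agreed beforehand. Swap the stained slides too, which separates preparation differences from reading differences, and keep the last fortnight for revisions.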